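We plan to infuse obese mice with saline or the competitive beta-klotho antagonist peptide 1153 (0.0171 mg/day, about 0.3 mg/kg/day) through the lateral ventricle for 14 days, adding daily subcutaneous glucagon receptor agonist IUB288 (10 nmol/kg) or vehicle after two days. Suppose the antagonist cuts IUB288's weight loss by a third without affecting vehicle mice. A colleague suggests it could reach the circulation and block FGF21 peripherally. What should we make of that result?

If I imagine wrongly crediting this effect to the brain, the unseen step is where the peptide goes after infusion. Normal weight in antagonist-only mice wouldn't reveal a leak, because peripheral blockade might matter only once IUB288 raises FGF21. Cerebrospinal fluid drains into blood, so I expect some peptide to get there. What matters is whether it reaches a concentration that competes with FGF21.

Assuming a mass of roughly 3 kDa, 17 micrograms a day is about 4 pmol per minute. Delivered into a cerebrospinal fluid flow of roughly 0.3 to 0.4 microlitres per minute, that gives around 10 micromolar near the infusion. Even if all of it entered the blood intact, clearance of a few tenths of a millilitre per minute, about the renal filtration rate, would leave roughly 10 nanomolar, and proteolysis would lower that further. These are rough figures, but the gap is about a thousandfold. To block peripheral receptors substantially against elevated FGF21, the peptide would need very high potency or much slower clearance, for example through albumin binding, and nothing described points to either.

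I also need peripheral blockade to explain a full third of the weight loss. FGF21 acts directly on fat, notably to improve insulin sensitivity acutely, but its effect on body weight depends mainly on beta-klotho in the nervous system. The leak explanation thus needs the far less exposed compartment to dominate through the less important pathway, which I find unlikely.

I would read the result as evidence that central beta-klotho signalling, most plausibly driven by FGF21, contributes to IUB288's weight loss. The remaining two thirds could reflect other glucagon actions or incomplete central blockade, so a third isn't necessarily the whole central share. Infusing the same dose subcutaneously would test your colleague's idea directly, and I expect it would leave the weight loss essentially intact.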